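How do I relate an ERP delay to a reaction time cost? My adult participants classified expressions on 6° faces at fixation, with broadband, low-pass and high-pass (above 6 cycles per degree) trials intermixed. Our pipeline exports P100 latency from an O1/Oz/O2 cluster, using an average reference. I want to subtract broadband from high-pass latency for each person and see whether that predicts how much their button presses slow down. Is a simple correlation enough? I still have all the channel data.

Your high-pass faces are small and presented at fixation, and such stimuli can produce a negative peak at all three cluster electrodes in the P100 range. If so, the exported "latency" may be the end of the search range or a later rebound. Subtracting a real broadband latency from it gives a predictor that no choice of correlation can repair. Fix that first.

1. Switch to PO7 and PO8 for every trial type, including broadband. Merely discarding the midline channel will not do.

2. Display the grand average of each trial type at O1, Oz, O2, PO7 and PO8, plus voltage maps around 100 ms. Don't merge types, as the two positive ones can mask a reversal. Accept electrodes only if they peak positively in all three, and settle this before seeing any correlations. Results vary among labs, so find out whether your recordings show the flip.

3. Give all types the same search range. Try 60 to 140 ms, but go beyond that if needed, since the high-pass peak can fall near 140 ms. There is no agreed order for latency or amplitude, so a clear early peak counts too.

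4. Export the time and voltage of the highest local maximum for each person, type and electrode.

5. Make sure each lands before the N170 (negative at P7/P8, 130 to 200 ms). Broaden the range for everything if values pile up at its ends. Where there is no peak, flag it and look for inversion.

6. Examine both measures with spatial frequency and hemisphere as repeated factors. Then compute high-pass minus broadband latency at each electrode, average the two unless you have a hemispheric hypothesis, and correlate that with the matching reaction time difference. Keep negative differences, and inspect the scatterplot.

Even lateral peaks may be shifted by the overlapping negativity, so don't treat your predictor as a pure measure of processing speed.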